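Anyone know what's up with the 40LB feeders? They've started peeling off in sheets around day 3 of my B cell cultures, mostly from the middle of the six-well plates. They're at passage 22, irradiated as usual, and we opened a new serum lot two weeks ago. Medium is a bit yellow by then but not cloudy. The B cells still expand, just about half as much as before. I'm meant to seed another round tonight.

My best bet is that the feeders are overcrowded or stressed, with the new serum as the trigger. Dense 3T3-derived monolayers contract and lift in sheets, and yellow medium despite fewer B cells suggests the feeders are consuming more.

1. The serum is the likeliest cause because it is the known change, and lots can alter both attachment and B cell growth. Use the old lot if any remains, or borrow a proven one.

2. The centers may be too dense. Swirling collects cells in the middle, where yours are peeling. Count carefully, rock the plates in both directions, and leave them level for 15 minutes before incubating.

3. The stock may have drifted. Passage 22 isn't necessarily too old, but repeated confluence selects for cells that pile up. Thaw an early vial now and split it at 70 to 80% confluence.

4. Growth arrest may be incomplete. This is less likely, but check the irradiation dose if counts keep rising in a well without B cells.

I would go ahead tonight, using proven serum and about 25% fewer feeders for the cultures that matter. Coating with 0.1% gelatin for 30 minutes at 37°C is cheap insurance. Let the feeders attach overnight before adding B cells if your schedule allows. Use 4 to 5 mL per well, or your usual volume if higher, and replace half on day 2 with warm medium plus cytokines, pipetting gently against the wall.

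On one spare, uncoated plate, compare old and new serum at your usual and reduced densities, using the last two wells for feeders alone in each serum. By day 3 or 4, peeling only in the new lot implicates the serum, while rescue at lower density points to crowding. If everything peels, switch to the fresh thaw and test for mycoplasma, which doesn't cloud medium. If attachment recovers but expansion doesn't, stain the feeders for CD40L and try fresh IL-4.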